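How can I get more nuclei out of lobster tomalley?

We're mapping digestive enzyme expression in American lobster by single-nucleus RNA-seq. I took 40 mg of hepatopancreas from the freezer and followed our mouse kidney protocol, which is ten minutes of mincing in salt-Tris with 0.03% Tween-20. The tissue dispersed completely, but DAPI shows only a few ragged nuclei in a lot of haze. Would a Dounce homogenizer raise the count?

A Dounce would probably lower it. Extra force helps when nuclei are still stuck inside cells or chunks, whereas ragged outlines suggest that yours came out and then broke. Frozen hepatopancreas can release nuclei simply by thawing in buffer, so they may have spent ten minutes unprotected in Tween.

Removing the Tween is the main fix. Try 75 mM NaCl, 5 mM Tris-HCl (pH 7.5), 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA, and take the piece straight off dry ice into 1 mL of it, kept ice-cold.

Next, cut handling to two minutes: 60 seconds of scissors, 30 of P1000 pipetting and 30 of P200 pipetting. Go directly through a 40 µm and then a 20 µm filter to take out debris. Rinse with another milliliter, top up with 3 mL of the same salts containing 40 U/mL RNase inhibitor, and collect at 500 g for five minutes at 4°C.

I'm extrapolating from qualitative observations in shrimp. Split one expendable lobster piece between your recipe and this one, and see which leaves more smooth, whole nuclei under DAPI.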